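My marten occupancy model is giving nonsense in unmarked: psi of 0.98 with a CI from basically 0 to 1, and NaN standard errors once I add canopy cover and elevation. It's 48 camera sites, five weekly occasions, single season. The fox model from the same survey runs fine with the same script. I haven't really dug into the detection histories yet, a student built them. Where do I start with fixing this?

Start with the detection histories. Most likely martens were rarely detected twice at the same site, so the model can't separate scarce from widespread but seldom seen, and psi drifts towards 1. Run summary(umf) and table(rowSums(y, na.rm = TRUE)) on your frame and detection matrix. If almost every positive site has just one detection, that's your problem.

Next, rule out a construction error by rebuilding the matrix from the raw records, for example with detectionHistory in camtrapR. Look for inconsistent species spellings, misassigned dates, camera downtime entered as 0 instead of NA, and rows ordered differently from the covariates. If martens actually turn up at nearly every site, occupancy really is high and the covariates have little to explain.

With the data verified, scale canopy and elevation, since raw values can cause NaNs by themselves. Fit the null model from several starting values, then add one covariate at a time. With weekly detection below roughly 0.15, or fewer than about ten positive sites, expect little support for covariates.

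If it remains unstable, try occuPEN or weakly informative priors in ubms or spOccupancy, checking how much the priors drive the result. Merging weeks seldom helps because it creates no new repeat detections. Failing that, report naive occupancy as a minimum, and run cameras for eight to ten weeks with lure next season.

Plenty of fox records don't make the marten zeros reliable, since a camera setup can record one species readily and largely miss another. That varies and may not apply to martens, so before next season, check your setup's weekly detection rate at sites known to hold them.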